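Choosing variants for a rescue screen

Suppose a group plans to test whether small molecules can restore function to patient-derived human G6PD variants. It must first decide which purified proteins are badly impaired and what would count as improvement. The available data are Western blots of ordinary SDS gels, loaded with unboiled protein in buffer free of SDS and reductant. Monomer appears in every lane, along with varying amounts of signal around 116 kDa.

Active G6PD largely dissociates on such gels, giving about 70% monomer. Variants that lose structural NADP+ binding can instead form a distorted dimer, which has a blocked substrate pocket, cannot make tetramers, and resists dissociation. They show excess slow dimer, although the link between distortion and mobility is inferred. A screen that rewards total dimer could thus mistake the worst proteins for the healthiest.

1. Treat all proteins alike, for example at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Include wild type and the defective mutant K403Q.
2. Run the gel far enough to separate up to three bands near 116 kDa. Measure top (T), middle (M), bottom (B) and monomer (U) individually. This matters most, because one large box conceals the slow species.
3. After background subtraction, calculate the top fraction as T/(T + M + B + U), and the others likewise.
4. Collect at least three independent runs, and apply one-way ANOVA with Dunnett's test against wild type.
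5. Select variants with a raised top fraction and lowered monomer. Treat more top dimer as worse only provisionally, since support for a graded scale is limited.
6. Leave normal-looking variants tied until specific activity and thermostability distinguish them. Milder defects often do not show.
7. Verify that fully denaturing SDS-PAGE abolishes the shift. Confirm the selected variants by activity and size-exclusion chromatography, because gel fractions do not represent populations in solution.

Define rescue by recovered activity. Ligands shift oligomerization, and stabilizing normal oligomers can help, so a compound's effect on the bands needs its own validation, as would cross-linked samples.

Experience with this pattern varies among laboratories. Establish that your two controls differ as expected before committing to the screen, and obtain a fresh wild-type baseline if you switch to Coomassie.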